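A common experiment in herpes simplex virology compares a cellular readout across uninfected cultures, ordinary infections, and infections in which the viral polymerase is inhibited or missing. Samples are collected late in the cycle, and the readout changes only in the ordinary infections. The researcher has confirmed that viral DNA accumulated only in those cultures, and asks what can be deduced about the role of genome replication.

Replication supplies templates, and templates supply RNA. Any polymerase block therefore lowers both viral DNA and viral RNA, so a lost response could reflect either shortage.

Separating them requires abundant transcription without replication, which an ICP4 mutant provides. Test one alongside the original conditions. Spike equal amounts of total RNA before ribosomal depletion, then compare (viral reads / spike-in reads) × 1,000,000. Confirmed induction without genome amplification shows that replication is dispensable, though it does not prove that RNA amount is responsible. Failure remains ambiguous unless a nonreplicating infection reaches inducing levels of viral RNA.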